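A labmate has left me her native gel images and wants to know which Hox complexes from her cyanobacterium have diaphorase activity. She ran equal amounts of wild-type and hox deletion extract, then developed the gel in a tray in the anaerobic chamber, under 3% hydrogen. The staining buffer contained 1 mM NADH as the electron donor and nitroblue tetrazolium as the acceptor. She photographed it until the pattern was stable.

A hasty count would miss complexes if this stain depended on hydrogen, since a chamber's few percent can conceal even a major hydrogenase form. That is when I would need a sealed vessel of pure H2. Here, though, the electrons come from NADH dissolved in the buffer, and the diaphorase module passes them to the dye without using the hydrogen-splitting site. The chamber gas is not limiting this reaction. I will score the images normally, discard bands shared with the deletion strain, and report the rest as Hox-dependent diaphorase forms.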